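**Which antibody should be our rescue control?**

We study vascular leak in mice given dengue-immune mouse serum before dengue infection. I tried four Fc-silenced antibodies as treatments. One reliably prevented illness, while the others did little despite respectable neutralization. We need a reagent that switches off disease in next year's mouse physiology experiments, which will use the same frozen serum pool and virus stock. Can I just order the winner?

**Best answer:** Yes, order it. Serum source becomes a worry when mouse results are used to discard treatments meant for people. The two species make different enhancing antibodies, so a failure against one may succeed against the other, and those decisions need human serum.

Your reagent has to work against the very pool you tested it on. Its performance there is direct evidence, and it outweighs the other antibodies' neutralization titers. Human sera would add nothing to this choice. Keep your dose and timing, and run a nonbinding Fc-silenced control alongside it.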